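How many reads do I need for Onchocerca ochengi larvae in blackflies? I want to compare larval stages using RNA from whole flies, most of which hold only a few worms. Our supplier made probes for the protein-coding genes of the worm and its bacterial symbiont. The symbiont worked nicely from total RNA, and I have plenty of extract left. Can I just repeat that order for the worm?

Change the preparation first: poly(A)-select an aliquot for worm capture, and reserve total RNA for the symbiont. Coding baits can deliver 90% coding reads for bacteria yet let lots of multimapping rRNA through for a eukaryote. Budget on counting about half of worm-mapped reads with selection and 20-30% without, toward the lower end with so few larvae.

Divide your desired counts by (worm-mapped fraction × coding fraction), then add room for duplicates. Reports are few and conflicting, so measure both fractions and rRNA in your most lightly infected sample, mapping all three organisms together and keeping multimappers.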